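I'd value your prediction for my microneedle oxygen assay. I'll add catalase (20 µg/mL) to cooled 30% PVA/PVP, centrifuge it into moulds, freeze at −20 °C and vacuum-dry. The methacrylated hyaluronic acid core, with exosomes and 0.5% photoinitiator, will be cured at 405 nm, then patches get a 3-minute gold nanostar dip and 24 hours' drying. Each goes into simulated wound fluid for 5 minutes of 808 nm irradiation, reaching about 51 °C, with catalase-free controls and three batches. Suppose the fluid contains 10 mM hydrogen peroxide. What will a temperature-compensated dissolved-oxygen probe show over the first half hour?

The outcome depends mostly on how much catalase survives fabrication. The dip, if aqueous, can leach PVP and enzyme, but freezing and drying partly crystallise concentrated PVA, which should slow dissolution and retain much of this large protein. Check that the tips survive. Photoinitiator radicals, drying and five minutes near 51 °C will also cost activity, although the polymers offer protection and that heating is unlikely to inactivate it completely.

Losses would have to be nearly total to erase the signal. Assuming roughly 100 µL per patch, you load 2 µg, or several units. Even a tenth of that could add tens of micromolar oxygen per minute to a few millilitres. Gold can also decompose peroxide, but probably much more slowly, and your controls capture that.

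Expect oxygen to rise clearly above the catalase-free controls within minutes as the patches hydrate, then level off or ease down. The peroxide could yield 5 mM oxygen, against roughly 0.25 mM at air saturation and about 1 mM under pure oxygen, so bubbles may form and the probe may exceed its range. Warming encourages outgassing despite temperature compensation, so the trace will understate total production. Controls should stay near baseline or drift modestly.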